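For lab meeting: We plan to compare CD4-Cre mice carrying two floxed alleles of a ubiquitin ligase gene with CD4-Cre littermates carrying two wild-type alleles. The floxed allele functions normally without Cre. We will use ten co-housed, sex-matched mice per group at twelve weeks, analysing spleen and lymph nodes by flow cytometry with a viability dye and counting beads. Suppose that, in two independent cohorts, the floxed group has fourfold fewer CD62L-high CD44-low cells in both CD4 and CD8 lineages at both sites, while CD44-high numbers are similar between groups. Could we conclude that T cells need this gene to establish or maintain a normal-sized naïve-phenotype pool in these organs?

Let's start with what differs between the groups. Cre can itself stress developing T cells, but both groups carry the driver, and we know that the loxP sites leave the gene functional. Littermates, co-housing and sex matching take care of the main background and environmental differences. A fourfold effect in two cohorts of ten per group is also very unlikely to be sampling noise.

Next we ask whether the measurement could create the deficit. An expanded memory population would lower the naïve percentage, but the beads give us absolute counts, and CD44-high numbers are similar anyway. Tissue handling can cause CD62L shedding, but both groups undergo the same preparation. Shedding on this scale in one genotype would leave a conspicuous CD62L-low CD44-low population in the plots we already collect. The viability dye excludes misleading staining of dead cells, and a deficit at both sites rules out a simple shift between nodes and spleen.

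Now we consider where the deletion happens. CD4-Cre acts around the double-positive thymocyte stage, so we expect both CD4 and CD8 cells to lose the gene. It also has some activity in other populations, including certain innate lymphoid and myeloid cells. However, an indirect effect from those is a much more strained explanation for selective loss of naïve cells in both efficiently targeted lineages, and nothing here points to it.

We cannot tell whether the cause is impaired thymic maturation, export, survival or homing. Each would nevertheless be a failure to establish or maintain the pool in these organs, so our wording covers them all, and “naïve-phenotype” makes no claim about antigen experience.

We can go ahead as planned and, given those results, draw the stated conclusion with little risk of being misled.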